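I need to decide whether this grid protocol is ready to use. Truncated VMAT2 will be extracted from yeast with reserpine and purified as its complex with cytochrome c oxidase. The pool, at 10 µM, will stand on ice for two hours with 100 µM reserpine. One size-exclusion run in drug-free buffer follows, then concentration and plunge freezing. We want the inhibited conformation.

That last column makes me pause, because it removes free ligand before the measurement. I'd distrust it if my only grounds for expecting retention came from energized membranes. Reserpine supplied only during extraction can be gone from the final structure, for reasons nobody has settled. The larger particle wouldn't reassure me either, since picking up a host enzyme shows neither occupancy nor oligomerization.

Here, though, the purified material gets its own incubation, with a tenfold excess. Under these conditions reserpine binds without a proton gradient and survives one drug-free sizing run and concentration. Experience elsewhere is mixed, so I'll check the density before building the drug, as I would for any ligand. I have no reason to add reserpine to the running buffer, and I'll follow the protocol as written.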